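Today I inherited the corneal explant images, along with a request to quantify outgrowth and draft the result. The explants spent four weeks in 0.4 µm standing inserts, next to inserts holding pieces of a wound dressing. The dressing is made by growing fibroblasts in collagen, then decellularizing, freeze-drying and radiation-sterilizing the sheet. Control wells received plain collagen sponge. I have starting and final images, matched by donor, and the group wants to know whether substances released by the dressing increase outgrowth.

A hasty write-up would cast doubt on this outgrowth merely because the design involves fibroblasts, neighboring inserts and four weeks together. That doubt belongs to living source tissue, whose cells can reach the next insert and pass for the recipient's own. Even there, labs report differing outcomes, and I would check with a source marker if we ever tested a living sheet.

This dressing was decellularized, dried and sterilized before it entered the well. It has no living fibroblasts to send anywhere, so the cells spreading from each explant are corneal. I can proceed normally.

I will hide the group labels, trace the outer cell boundary in each final image and subtract the starting explant area. Next I will average wells within each donor and condition, take dressing minus control for each donor, and report the mean difference with its confidence interval. If that supports an increase, I will write that the dressing promoted corneal outgrowth without touching the explants, consistent with the release of soluble substances.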